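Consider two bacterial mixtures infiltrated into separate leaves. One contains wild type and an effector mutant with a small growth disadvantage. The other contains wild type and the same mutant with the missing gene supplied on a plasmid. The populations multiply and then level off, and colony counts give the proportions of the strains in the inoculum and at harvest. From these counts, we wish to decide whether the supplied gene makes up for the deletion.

Each harvest ratio accumulates all differences in multiplication and death since inoculation. Thus ln CI, where CI = (output test/wild type) ÷ (input test/wild type), equals the difference in net growth rates integrated over time. A complemented strain that falls behind initially and recovers during the plateau will therefore resemble the mutant early and approach CI = 1 only late. It follows that we should sample growth, early plateau and late plateau, prespecifying the last, around day 14 in bean, for comparison with a still-impaired mutant. Such delays are sparsely documented and unexplained, so each system needs its own time course.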